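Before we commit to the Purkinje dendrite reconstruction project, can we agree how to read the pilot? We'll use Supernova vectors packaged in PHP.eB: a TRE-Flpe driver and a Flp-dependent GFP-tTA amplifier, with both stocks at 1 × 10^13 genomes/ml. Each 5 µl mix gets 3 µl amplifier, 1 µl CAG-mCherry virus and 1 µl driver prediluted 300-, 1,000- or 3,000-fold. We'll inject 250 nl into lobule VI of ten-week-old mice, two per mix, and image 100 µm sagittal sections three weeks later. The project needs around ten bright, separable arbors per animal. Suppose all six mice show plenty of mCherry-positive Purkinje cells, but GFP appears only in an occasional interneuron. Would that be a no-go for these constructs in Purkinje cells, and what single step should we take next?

The mCherry would tell me that the injection hit and that this capsid enters Purkinje cells, which disposes of a missed lobule, poor tropism or a mouse strain problem. But it reports a separate virus that was never prediluted, so I need to work out what happens to the driver.

After predilution and the further fivefold dilution in the mix, 250 nl carries about 1.7 million, 500,000 or 170,000 driver genomes, against 1.5 billion of amplifier. Those are upper limits, since dilute AAV can stick to tubes, tips and glass. What reaches the brain is shared among granule cells, interneurons and glia as well as Purkinje cells, and only a small fraction of particles become expressing nuclear genomes. Many red Purkinje cells could therefore contain no working driver at all.

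A cell that does get one must then leak enough Flpe from the TRE to recombine the amplifier, because there is no tTA until that happens. Leak can vary with cell type, and Flpe is a fairly inefficient recombinase. One or two driver copies might start the loop in an interneuron yet fail in a Purkinje cell. The green interneurons argue against a dead amplifier and suggest that the loop can run, although rare Flp-independent expression could also produce them. Either way, I couldn't distinguish too little driver from a real block in Purkinje cells, because all three doses might lie below threshold.

Could labelled cells have appeared and then been lost? Strong tTA and GFP expression can be toxic, but I would expect some surviving or dystrophic green arbors at three weeks. That interval is normally enough for AAV expression, so waiting is a weak bet. Sectioning wouldn't hide them either, since the arbors lie in the sagittal plane.

I am confident that this outcome would not be a no-go, though only moderately confident that dose would explain it. I would repeat the pilot with the driver undiluted, 10-fold and 100-fold diluted, keeping the rest of the design unchanged and using 0.001% Pluronic F-68 in the diluent. Any crowded Purkinje labelling would give us a dose to titrate down from, whereas none even with undiluted driver would justify dropping this pair.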